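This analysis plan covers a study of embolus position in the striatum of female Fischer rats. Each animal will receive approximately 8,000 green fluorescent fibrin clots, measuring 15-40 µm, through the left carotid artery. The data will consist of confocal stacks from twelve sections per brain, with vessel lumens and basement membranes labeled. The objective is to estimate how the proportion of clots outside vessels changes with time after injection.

Fibrin will be scored within hours, because rats can clear such clots by one day and mouse-based schedules could yield nothing. Since supporting evidence is limited, a pilot at 0, 1, 3, 6 and 24 hours will set the final times. A low, fixed dose of red polystyrene microspheres will verify delivery, and animals with few or none will be excluded. Retention will equal the clot-to-microsphere ratio divided by its time-zero value. Location proportions will remain undefined wherever clots are absent. Extravasation over days will be assessed for microspheres only.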